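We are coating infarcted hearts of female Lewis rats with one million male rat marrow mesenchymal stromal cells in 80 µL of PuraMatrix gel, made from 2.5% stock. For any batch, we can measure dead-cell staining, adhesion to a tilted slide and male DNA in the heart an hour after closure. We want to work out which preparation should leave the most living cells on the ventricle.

The usual approach is to neutralize the acidic peptide before adding cells, but this makes it aggregate prematurely. To see the cost, write the useful dose approximately as N × v × r, where N is cells applied, v is the surviving fraction and r is the retained fraction.

Staining estimates v, and donor DNA estimates r. A slide neither beats nor sits in body fluid, so it establishes neither term.

NaOH lowers v, probably through the clumps it creates. Sonicating those clumps recovers v but leaves r near zero, despite good slide adhesion. Untreated peptide mixed with cells in Hanks' balanced salt solution (HBSS) preserves both for an hour, even at pH 4–5, probably holding because it finishes assembling in place.

Concentration remains to be chosen. Dilute gels sacrifice r, and 1.2% or more sacrifices v, so use 0.8–1.0%. Take 80 × 0.8 ÷ 2.5 ≈ 26 µL of sonicated stock and add 14 µL of 30% sucrose. Mix with cells in 40 µL HBSS beside the exposed heart and apply dropwise. Evidence on neutralization is sparse, so measure both terms yourself.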